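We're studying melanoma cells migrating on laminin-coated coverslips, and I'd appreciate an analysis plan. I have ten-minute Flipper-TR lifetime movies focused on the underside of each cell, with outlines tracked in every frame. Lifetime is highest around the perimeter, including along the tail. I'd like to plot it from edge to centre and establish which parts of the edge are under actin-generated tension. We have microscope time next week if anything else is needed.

Expect a high perimeter whatever actin is doing. Membrane stuck to glass reads around 0.25 ns lower than free membrane, and your slice picks up free membrane rising at the outline. This gives even a retracting tail a 1–2 µm rim, so look further inward.

1. Next week, image cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Match shapes between conditions, ideally on micropatterns. Add a plane 3 µm higher to measure your own top-bottom difference.
2. Sort untreated sectors into advancing, quiet and retracting at ±0.2 µm/min.
3. Build profiles reaching at least 10 µm inward, and subtract the arrested profile at each distance.
4. Compare slopes and absolute lifetimes beyond the point where the arrested profile flattens. If shapes cannot be matched, fit from 2 µm inward.

Actin-generated tension appears as a long, roughly linear fall that arrest abolishes. The tail should show a rim followed by a low plateau. Quiet edges probably show mainly the rim, but that is an inference, so check yours, treating ruffling sectors separately.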